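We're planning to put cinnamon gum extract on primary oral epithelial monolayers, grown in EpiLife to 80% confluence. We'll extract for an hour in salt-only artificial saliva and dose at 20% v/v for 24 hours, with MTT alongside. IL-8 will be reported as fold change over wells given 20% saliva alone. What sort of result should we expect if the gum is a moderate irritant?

Look at your denominator first. It comes from cells whose surroundings you have changed considerably, with no undisturbed group beside them. If the control procedure already produces much of a response, the treatment has little left to show. Mouse researchers meet this when they control neurons with light: light during a maze test can by itself erase the preference for a new arm, possibly through distraction, leaving no deficit to detect.

For you, the saliva may get there before the gum. I'd expect high IL-8 in both groups, healthy blanks by MTT, and a ratio that could be misleadingly near one.

That's because salt-only saliva at 5–20% can itself drive IL-8 up in these cells, dose-dependently and by as much as 15-fold, with viability intact. Treat that figure as a warning, since the evidence is sparse and the cause unknown. Switching to complete saliva won't avoid it, although 3D tissues show no consistent rise with either recipe.

Before using gum, compare medium with blanks at 1, 2.5, 5, 10 and 20%, assaying them neat, 1:5 and 1:25. Decide what background you'll tolerate beforehand, and take the highest percentage that meets it, or change model if none does. Then report absolute IL-8 and the blank-to-medium ratio with your fold change.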